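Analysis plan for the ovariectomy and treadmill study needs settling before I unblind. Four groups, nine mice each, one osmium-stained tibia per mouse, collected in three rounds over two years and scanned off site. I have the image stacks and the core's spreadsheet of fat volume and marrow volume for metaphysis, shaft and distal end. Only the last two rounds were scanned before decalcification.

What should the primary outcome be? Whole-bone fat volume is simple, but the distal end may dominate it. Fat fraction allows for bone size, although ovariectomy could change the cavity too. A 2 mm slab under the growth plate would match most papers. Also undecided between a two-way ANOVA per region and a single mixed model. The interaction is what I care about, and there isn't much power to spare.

I'll make absolute fat volume in the 2 mm slab primary, since proximal fat is the most responsive and I can measure it identically in all rounds. Round one has no mineralised scan, so its marrow volumes may not be comparable. I'll ask the core how they got them and check that their metaphysis matches my slab.

I'll run one two-way ANOVA on log volume, adding round as a block, and report the interaction with its 95% confidence interval. This tests proportional effects, and with nine per group a null result won't exclude one. A mixed model adds little unless I'm comparing regions.

Other regions will be secondary, with fat fraction in rounds two and three checking for cavity changes. Before unblinding, I'll fix the threshold, exclusions and handling of zeros, and have a colleague confirm that groups span the rounds. I'll also check every stack for a split proximal cortex, a possible result of long storage or flying, since escaped marrow reads as low fat. I'll use only intact bones for proximal and total results, and report any ruptures by group and round.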